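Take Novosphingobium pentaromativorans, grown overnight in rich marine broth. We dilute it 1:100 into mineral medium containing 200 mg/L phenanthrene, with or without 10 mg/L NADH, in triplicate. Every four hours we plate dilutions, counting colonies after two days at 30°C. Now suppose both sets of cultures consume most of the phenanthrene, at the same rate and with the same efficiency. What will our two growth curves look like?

NADH is itself an organic molecule, so we are giving one set of cultures a little extra potential food. It is roughly 38% carbon, so 10 mg/L supplies about 4 mg/L of carbon, against about 190 mg/L from phenanthrene. Even if the cells used all of it, we would gain only around 2% more biomass, or a few hundredths of a doubling. Replicate plate counts commonly differ by roughly 10–20%, so we would not see it. Nutrients carried over from the marine broth may support some early growth, but both sets receive the same amount.

We therefore expect the two growth curves to overlap within replicate scatter. Both will start at the same density, perhaps lag while the cells adjust to phenanthrene, and then rise together as it dissolves and is consumed. Equal consumption rates and efficiencies give us matching slopes, and as the substrate runs low, both curves will level off at essentially the same number of colony-forming units per millilitre.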